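A mouse geneticist would naturally assume that GFAP-CreER, a tool for deleting genes in glia, spares blood vessels. Yet one such line also acts in rare cells lining skin vessels, which can form tumors. Staining only for the expected cell types misses them.

A microbiologist likewise trusts a PCR band pattern to identify Listeria serotype 1/2b. Some strains of other serotypes give identical bands, inflating the tally until serology or genome comparison exposes them. Both identifiers admit strangers that the usual survey never considers.

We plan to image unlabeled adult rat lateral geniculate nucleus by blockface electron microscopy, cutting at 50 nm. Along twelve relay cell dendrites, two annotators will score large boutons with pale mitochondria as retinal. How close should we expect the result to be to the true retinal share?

Here too, one signature assigns identity, so anything sharing it joins the count. Pallor corresponds to the band pattern, and the possible strangers are interneuron dendritic terminals, called F2 boutons. In mice these match retinal boutons in volume and can have pale mitochondria, which would push the estimate upward. Results differ among labs, and in rat this is a suspicion to test.

Size and pallor make a bouton only putatively retinal, so check your stack:

1. Collect all pale or ambiguous boutons, including small ones, which may also be retinal.
2. Inspect each whole surface. Classify any bouton that both makes and receives synapses as F2.
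3. Trace the rest. A parent dendrite with presynaptic sites indicates an interneuron, while an axon with consistently pale mitochondria supports retinal origin.
4. Report the share as a range, without and with unresolved candidates, and state how many proved to be F2.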